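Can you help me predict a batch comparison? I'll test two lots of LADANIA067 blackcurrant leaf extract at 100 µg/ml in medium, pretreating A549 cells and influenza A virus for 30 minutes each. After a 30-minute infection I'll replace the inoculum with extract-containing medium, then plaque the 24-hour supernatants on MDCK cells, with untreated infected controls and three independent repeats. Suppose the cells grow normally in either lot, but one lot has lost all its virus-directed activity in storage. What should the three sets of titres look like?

If this comparison misled me despite healthy cells and good controls, I'd suspect that the spoiled lot had still lowered titres by acting on the cells. They see extract before infection and for the following 24 hours, and normal growth wouldn't reveal a subtle change in entry or replication. To hide the loss, though, that effect would have to rival the direct effect on virus. I'd expect a polyphenol-rich leaf extract to act mainly by binding virions and hindering attachment or entry, which the virus preincubation favors. Nothing here points to a strong, separate host effect that survives storage, so I consider this unlikely.

I'd also look at extract carried into the plaque assay, which the untreated controls cannot reveal. Counting at a thousandfold dilution leaves only 0.1 µg/ml, so continued inhibition on the MDCK cells should be slight. Progeny virions could be neutralized in the undiluted supernatant, but that requires the very activity the spoiled lot has lost. It could enlarge the good lot's apparent effect without making the bad lot look active.

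So I expect high titres in the untreated controls, about the same titres with the spoiled lot, and clearly lower titres with the intact lot, plausibly by a log or more, although the size depends on strain and inoculum. The spoiled lot should fall within ordinary plaque assay scatter of the control, roughly two- to threefold, and the design should distinguish the lots.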